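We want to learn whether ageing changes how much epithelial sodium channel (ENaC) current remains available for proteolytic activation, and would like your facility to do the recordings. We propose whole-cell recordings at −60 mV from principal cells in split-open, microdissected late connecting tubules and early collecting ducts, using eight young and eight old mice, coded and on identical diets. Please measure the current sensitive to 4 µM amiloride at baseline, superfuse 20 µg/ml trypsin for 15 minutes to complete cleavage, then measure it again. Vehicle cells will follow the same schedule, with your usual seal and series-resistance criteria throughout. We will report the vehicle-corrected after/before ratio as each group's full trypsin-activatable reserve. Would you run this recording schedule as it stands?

Let's take the blocker first. With an inhibition constant near 0.1 µM, 4 µM amiloride blocks about 97% of the current, and it washes out, so the subtraction is fine. Splitting the tubule gives trypsin access to the apical surface, and 20 µg/ml should be ample. Coding and matched diets cover the obvious biases, while our criteria catch failing seals.

Now, what happens during those fifteen minutes? At that dose I'd expect accessible channels to be activated within the first few minutes. Cleavage is irreversible, but that doesn't mean the current stays up. Cleaved channels can be retrieved or inhibited, and continued trypsin exposure could trigger protease-activated receptors. There's sodium entry too. Suppose a cell carries 300 pA and holds a picolitre. That's about 3 mM of sodium per second, which the pipette may only partly clear. Activation would increase that load, reducing the driving force and encouraging feedback inhibition.

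Would the vehicle cells correct for that? They'd capture ordinary rundown, but they experience neither the protease nor the extra current. So the response could peak and then sag, and we'd read the sag as a smaller reserve. Would it at least cancel between ages? Only if both groups declined in the same proportion, and we can't assume that when their currents and regulation may differ. Two measurements couldn't distinguish less reserve from faster decline.

So I wouldn't run the schedule as it stands. I'd keep the fifteen minutes but record throughout, with brief amiloride pulses every two or three minutes, identically timed in vehicle cells. We'd estimate the reserve from the peak or plateau of amiloride-sensitive current against time-matched vehicle, and report the fifteen-minute value as how much of that activation persists.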